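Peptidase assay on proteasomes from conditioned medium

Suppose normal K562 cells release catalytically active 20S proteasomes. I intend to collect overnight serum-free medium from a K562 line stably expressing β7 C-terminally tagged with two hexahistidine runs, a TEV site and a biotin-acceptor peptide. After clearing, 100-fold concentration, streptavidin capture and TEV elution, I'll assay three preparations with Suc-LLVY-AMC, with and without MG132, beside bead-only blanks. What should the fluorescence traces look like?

Working backwards from a misleading result, the first possibility is a convincing trace produced by the wrong enzyme. Calpains and some cathepsins can cleave this substrate and are inhibited by MG132, and bead-only blanks would not reveal them. However, they would have to survive capture, washing and tag-specific elution in amounts rivalling the enriched proteasome. That is unlikely, and calpains also require calcium. TEV protease is too sequence-specific to contribute appreciably.

A second possibility is a flat trace beside perfectly clean blanks, because free biotin from the medium has occupied the streptavidin. RPMI contains about 0.8 μM biotin, but ultrafiltration lets it pass through, so its concentration does not rise. A litre reduced to 10 mL would retain roughly 8 nmol, against a typical capacity of roughly 100 nmol per mL of resin. This would matter with a bed of around 100 μL or less, but a few hundred microlitres of resin or a buffer exchange gives adequate margin.

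Finally, the captured particles might be inactive. The tag is on β7, whereas Suc-LLVY-AMC is cleaved mainly by β5, and the β7 C terminus is accessible on assembled cores. Free 20S particles have mostly closed gates, but still hydrolyse small peptides measurably. These features are more likely to limit the slope than to abolish it.

All three preparations should therefore show a steady, approximately linear rise in AMC fluorescence, read at about 380 nm excitation and 460 nm emission. Slopes will vary with recovery and will bend only if substrate runs low or the enzyme loses activity. After preincubation with roughly 10 μM MG132, the traces should be nearly flat, with rates reduced by roughly 90% or more, close to the bead-only blanks. That pattern would support the recovery of proteasomes with chymotrypsin-like activity from the medium.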